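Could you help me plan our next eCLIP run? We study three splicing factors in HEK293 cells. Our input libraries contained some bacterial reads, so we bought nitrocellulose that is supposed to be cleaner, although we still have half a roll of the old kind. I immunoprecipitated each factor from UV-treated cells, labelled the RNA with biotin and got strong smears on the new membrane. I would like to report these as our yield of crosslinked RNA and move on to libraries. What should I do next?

A smear comes from all the labelled RNA that stays on the membrane. Transfer enriches for RNA crosslinked to protein, but nitrocellulose can also hold non-crosslinked RNA. Expect roughly a tenth of the signal to be background, occasionally a fifth or more. A product carrying less RNA of its own can retain more of yours, so cleaner inputs and strong smears do not settle the matter.

1. Most importantly, immunoprecipitate each factor from equal amounts of crosslinked and non-crosslinked cells. Ligate biotinylated cytidine in place of the RNA adapter.
2. Split the samples between both membrane products, run each pair together, and detect by chemiluminescence.
3. At one unsaturated exposure, measure the region you would excise in both lanes and subtract local background. Calculate R = crosslinked signal / non-crosslinked signal. The share independent of UV is roughly 1/R.
4. Investigate R below about five, which is a guide rather than a validated cutoff. If the non-crosslinked signal falls on the other product, suspect the membrane. If both lanes are faint, check crosslinking and recovery.
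5. Assess contamination separately by counting foreign reads in the inputs. These libraries are especially vulnerable because they receive adapters only after transfer.
6. Before rejecting either product, make replicate libraries on both. Compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families. If the membranes agree about as well as replicates on one membrane do, retention is unlikely to be distorting your results.

Visible background generally has little effect on eCLIP enrichment, although that may not hold without input normalization. The evidence covers few products and the mechanism is unknown, so rely on your own paired lanes, which may show negligible retention. Report the smears as enriched for crosslinked RNA, with the estimated remainder alongside.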